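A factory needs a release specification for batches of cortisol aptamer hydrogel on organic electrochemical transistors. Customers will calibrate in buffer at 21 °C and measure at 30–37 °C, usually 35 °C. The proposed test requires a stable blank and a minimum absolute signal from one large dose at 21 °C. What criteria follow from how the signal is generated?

Specify signed responses to mid-range and near-saturating cortisol at 21, 30, 35 and 37 °C. The signal is roughly the fraction of aptamer bound multiplied by the gel's response at saturation. Temperature changes the first factor through affinity, which the middle dose probes. It can erase or reverse the second, conceivably by refolding unbound DNA, while blanks remain steady. A batch passing the proposed test could therefore read backwards. Approve a shared calibration only when sign and size match throughout. Failing that, trial calibration and operation at one controlled, responsive temperature.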